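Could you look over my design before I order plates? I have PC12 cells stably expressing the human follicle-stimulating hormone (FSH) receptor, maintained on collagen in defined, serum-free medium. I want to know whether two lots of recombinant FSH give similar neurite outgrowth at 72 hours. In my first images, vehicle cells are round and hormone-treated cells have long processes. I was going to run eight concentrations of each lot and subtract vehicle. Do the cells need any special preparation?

Run both dilution series beside matched vehicle wells on the same plate, using cells grown just as they are now. Your design is sound.

Special preparation becomes necessary when a host makes the ligand for the receptor you have given it. PC12 cells release dopamine, so versions carrying the D1 dopamine receptor extend neurites unprompted, apparently by stimulating themselves. Those lines are grown with an antagonist, washed and assayed under reserpine to deplete their dopamine. Your receptor responds to FSH, a pituitary hormone, and the cells' dopamine does not activate it. The round cells in your vehicle wells fit with that. Blocking the receptor during growth or adding reserpine would only introduce another variable.

Plate at one density, keep the diluent equal across wells and measure neurite length per cell at 72 hours. Calculate each response as the treated value minus the mean vehicle value for that plate. Fit a concentration-response curve for each lot, repeat on separate passages, and compare the midpoints and plateaus with their confidence intervals.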